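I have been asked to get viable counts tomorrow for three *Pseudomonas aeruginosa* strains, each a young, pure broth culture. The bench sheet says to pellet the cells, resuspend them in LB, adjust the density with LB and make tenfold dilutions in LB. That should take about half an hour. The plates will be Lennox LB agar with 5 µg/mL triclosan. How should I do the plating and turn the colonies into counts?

The usual approach is to spread the dilutions on triclosan agar and treat the colonies as the viable count. Its weak point appears when *P. aeruginosa* has spent about 30 minutes in phosphate-buffered saline (PBS). Despite the species' resistance, that handling and triclosan together lower the count, by an amount that depends on the strain. Nobody knows why. For samples handled that way, I would use Vogel–Bonner minimal agar without triclosan.

Do my cells ever meet PBS? Resuspension, density adjustment and dilution are all in LB, and these are pure cultures. That handling prevents the loss, so I have no reason to change plates.

I do need to keep moving, because the cells can grow in LB. I will label everything first, mix each dilution well and promptly spread 0.1 mL from several consecutive tubes. After incubation at 37 °C, I will choose plates with about 30–300 colonies and calculate CFU/mL as colonies × dilution factor ÷ 0.1 mL. I will follow the sheet as written and use the triclosan plates.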